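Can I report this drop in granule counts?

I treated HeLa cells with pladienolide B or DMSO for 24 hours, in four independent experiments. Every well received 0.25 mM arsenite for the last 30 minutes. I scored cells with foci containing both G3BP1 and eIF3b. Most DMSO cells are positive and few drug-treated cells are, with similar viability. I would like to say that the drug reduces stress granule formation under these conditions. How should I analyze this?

Most people would first compare the percentage of positive cells between drug and vehicle, and that is right here. That comparison misleads in unstressed cells, where controls have no granules to lose and drug-induced G3BP1 puncta may be other assemblies lacking eIF3b. All your wells received arsenite, so your controls contain canonical granules and suppression is visible. Calculate one percentage per condition per experiment, and report the mean paired difference with its confidence interval. If that supports the drop, say that pladienolide B reduces arsenite-induced stress granule formation.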